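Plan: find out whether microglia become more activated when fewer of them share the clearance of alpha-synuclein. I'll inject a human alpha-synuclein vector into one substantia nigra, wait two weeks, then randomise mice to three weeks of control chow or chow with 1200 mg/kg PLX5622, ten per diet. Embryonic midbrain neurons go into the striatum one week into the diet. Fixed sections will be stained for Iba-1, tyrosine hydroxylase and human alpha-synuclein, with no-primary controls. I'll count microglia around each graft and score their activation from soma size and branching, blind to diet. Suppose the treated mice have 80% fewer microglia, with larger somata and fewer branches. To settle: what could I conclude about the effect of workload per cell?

The obvious reading is that a fifth as many microglia face the same amount of alpha-synuclein, so each handles roughly five times as much and becomes more activated. Larger somata and fewer branches would fit that, and randomisation and blind scoring would make the difference between diets credible.

But could the drug produce that shape without any extra workload? PLX5622 depletes microglia by inhibiting CSF1R, which regulates their morphology and state as well as their survival. Every cell I score in the treated group will have spent three weeks under a dose that removed most of its neighbours. The survivors may be a resistant subset that differed from the start, and they will also have been exposed to debris from dying microglia. Any of these could give larger, less branched cells with no added alpha-synuclein. They act in the same direction as my hypothesis and only in the treated group, so I cannot assume they are small or will cancel. The no-primary controls only check the staining.

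I need grafted mice given a control vector on both diets, to see whether the drug changes shape just as much without human alpha-synuclein. The opposite striatum offers a rough first check, although it lacks the graft injury. I should also measure alpha-synuclein inside Iba-1-positive cells, since fewer cells need not mean more uptake by each. A larger drug effect in the presence of alpha-synuclein, together with more cargo per cell, would support the workload idea, especially if varying the vector dose without the drug gave the same relationship.

As planned, I could conclude that PLX5622 leaves fewer microglia around the grafts and that those remaining look more activated. I could not attribute that appearance to workload per cell.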